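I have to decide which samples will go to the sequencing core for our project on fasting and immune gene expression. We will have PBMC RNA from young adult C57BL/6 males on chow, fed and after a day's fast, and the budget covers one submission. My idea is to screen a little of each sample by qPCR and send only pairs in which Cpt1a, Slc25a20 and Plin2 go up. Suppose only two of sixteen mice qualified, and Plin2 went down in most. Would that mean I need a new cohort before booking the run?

A quick verdict of fourteen failed fasts could discard most of a good cohort, and leave me sequencing two mice that passed through noise alone. My screen uses PPARα targets that mark fasting in human PBMCs. In young C57BL/6 males at 24 hours, Cpt1a and Slc25a20 show no convincing increase and Plin2 declines, even when the fast has worked. What confirms the response is lower expression of the SREBP-1 pathway genes Srebf1, Insig1 and Scd1. Not every lab sees the same thing, so I should test both sets in this cohort before choosing.

First, I'll weigh each mouse and take 200 μl of blood in the fed state, two hours after lights-on, reading ketones from a drop of it.

Second, a week later, I'll remove food at that same hour and sample 24 hours afterwards. I'll weigh the animals at both ends of the fast and read ketones again. Lost weight and higher ketones will show that they fasted, whatever the RNA says.

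Third, I'll isolate PBMCs, set aside the RNA for sequencing and assay all six genes, with Srebf1a primers for Srebf1. I need to see that my reference genes are stable between conditions before normalizing.

Fourth, I'll subtract the reference Ct from each target Ct, then subtract each mouse's fed value from its fasted value. That gives ΔΔCt, and the fold change is 2^(−ΔΔCt). I'm looking for values below one across the group for all three SREBP-1 genes. Some mice will shift less than others, so my animal-by-animal cutoff has to go.

If neither set responds, I'll delay the submission and examine group size, baseline feeding, detection limits and cell composition. If the PPARα targets rise, they can stay in the screen. If only the SREBP-1 genes move the expected way, I'll book the run and send the whole cohort, including the pairs with lowered Plin2.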